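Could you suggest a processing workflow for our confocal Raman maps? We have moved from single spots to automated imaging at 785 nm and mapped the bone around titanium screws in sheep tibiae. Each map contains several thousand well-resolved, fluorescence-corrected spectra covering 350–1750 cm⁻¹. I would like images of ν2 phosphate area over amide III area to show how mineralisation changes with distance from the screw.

Every pixel collects scattering from apatite and organic matrix together, and the matrix puts a shoulder near 393 cm⁻¹ beside ν2 phosphate. Changing the laser does not move it. A simple band-area image will therefore exaggerate mineral in immature bone around the screw.

First, keep baseline anchors out of 380–410 cm⁻¹, where they would cost you phosphate signal. Use approximately 370–378 and 495–505 cm⁻¹ if background persists.

Next, average the map and fit five non-negative Gaussians across 375–500 cm⁻¹. Constrain the matrix peak to 388–397 cm⁻¹. Initialise four phosphate peaks at 420, 430, 450 and 460 cm⁻¹, capping their widths so the shoulder stays separate.

Then run that model on each pixel with centres and widths nearly fixed. Add up 1.0645 × height × full width at half maximum for the phosphate peaks only, and divide by amide III.

Support for these settings is limited and comes from 633 nm, so check that your shoulder image resembles your amide III image. If noise makes fitting unstable, integrate 410–460 cm⁻¹ above the same baseline and report that some organic bias remains.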